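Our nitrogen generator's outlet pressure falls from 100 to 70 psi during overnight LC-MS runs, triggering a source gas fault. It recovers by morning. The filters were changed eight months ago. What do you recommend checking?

Most likely, sustained demand is exceeding what the generator can deliver, so its tank drains during runs and refills afterwards. I'd check these in order:

- Compare total gas use with the rated output at 100 psi, including any other instruments. If they're close, reduce source flows or stagger runs.
- Test fittings with leak detection fluid and listen for an automatic drain stuck open. Remake or replace anything leaking.
- Check compressor hours and ventilation. Worn seals need a service kit, while thermal cutouts call for better cooling, especially if the air conditioning turns down at night.
- If you use house air, ask whether its pressure is reduced overnight.
- Measure the pressure drop across the filters under load and replace them if it's excessive. Eight months is within the usual annual interval, but wet or oily air shortens that.

The quickest test is to run the method's gas flows for several daytime hours while watching the gauges. Falling feed air pressure points to the compressor, a leak or excess demand. Steady feed with falling outlet pressure suggests a restriction or generator fault, provided flow is within rating. If everything holds, film the gauges and a thermometer overnight.

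Until it's fixed, run from a high pressure liquid nitrogen dewar, since a single cylinder may not last the night.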